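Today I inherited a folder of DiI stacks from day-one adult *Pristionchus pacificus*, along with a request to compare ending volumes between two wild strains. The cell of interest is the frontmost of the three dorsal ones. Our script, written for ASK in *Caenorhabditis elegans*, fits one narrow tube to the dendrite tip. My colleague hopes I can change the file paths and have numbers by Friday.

Before running anything, I need to know whose ending this is. Three bright cells need not be the same three neurons. With ASI unstained and the putative ADF filling, this species' row probably reads ADF, ASK, ADL, although it resembles the familiar ASK, ADL, ASI. My cell should end in a bulb bearing two cilia, so one tube would miss much of its volume.

I'll secure the back of the row first by looking for ADL's axon, which stays out of the amphid commissure, meets the nerve ring laterally and divides dorsally and ventrally. Then I'll count two cells forward. I'll also request DiO staining of both strains, expecting only the rear member of the trio to fill, and check the front one against *Ppa-odr-7* if available.

After that I'll rewrite the mask to allow an irregular compartment near 14 µm from the nose and two forward branches, tuning it on trial stacks. A seemingly single branch could be a bundled pair. The ADF homology is tentative, so my spreadsheet will say so.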